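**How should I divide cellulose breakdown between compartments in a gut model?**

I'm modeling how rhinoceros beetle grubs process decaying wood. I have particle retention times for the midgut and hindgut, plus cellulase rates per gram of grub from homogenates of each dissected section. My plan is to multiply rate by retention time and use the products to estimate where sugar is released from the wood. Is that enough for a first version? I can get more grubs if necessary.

Your model needs the activity that shares a space with the wood, and homogenates also include the gut wall. Midgut epithelial enzymes sit outside the peritrophic membrane and probably finish off soluble fragments. If they dominate, your midgut term could be several times too large while the mostly luminal hindgut term barely changes.

Weigh new grubs and open each section, membrane included, in chilled buffer at its own luminal pH. Gently wash all the contents into one tube and put the tissue in another before homogenizing. Centrifuge, keep the supernatant, and recover particle-bound enzyme from the pellet with mild detergent. Assay both at that pH with blanks.

For each extract, use (µmol sugar/min) × (extract volume / assayed volume) / body mass. Add the two luminal extracts for each compartment and pair that sum with its retention time. Keep wall activity as a separate term.

This bias is documented only sparsely, so check whether the luminal share actually differs between your regions. Even corrected rates describe capacity, so label the output as potential digestion.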